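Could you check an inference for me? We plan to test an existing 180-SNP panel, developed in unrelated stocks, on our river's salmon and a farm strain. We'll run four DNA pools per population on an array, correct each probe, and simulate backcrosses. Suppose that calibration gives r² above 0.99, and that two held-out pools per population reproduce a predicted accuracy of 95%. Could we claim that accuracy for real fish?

Most reviewers would ask whether the markers were picked to suit these fish, but their origin in unrelated stocks answers that.

My concern is that your estimate and its confirmation come through the same procedure. Results that can go wrong together may agree without being right. A protein's crystal structure and a computer prediction can both show a long rod when it actually folds back in solution, probably because both favour the same wrong packing.

Your two sets of pools are like that pair of structures, and individual genotypes are the missing look in solution. Array-typed pools can exaggerate Fst even with probe correction and a superb r², possibly because rare shared alleles are scored as absent. Your simulated parents would then be too distinct, and you would miss more real backcrosses than promised.

Treat 95% as probably optimistic, since holdouts carry the same bias. Type some fish both singly and in pools, preferably outside the calibration set, and calculate panel Fst against the same comparison population both ways. Move pooled zeros and ones to 0.025 and 0.975. Then, in both populations, redraw each frequency f from Beta(kf, k(1 − f)), starting at k = 200, and keep the first draw nearer the other population. Reduce k until Fst drops by at least the excess you measured, rerun the simulation, and report that accuracy as deliberately cautious.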